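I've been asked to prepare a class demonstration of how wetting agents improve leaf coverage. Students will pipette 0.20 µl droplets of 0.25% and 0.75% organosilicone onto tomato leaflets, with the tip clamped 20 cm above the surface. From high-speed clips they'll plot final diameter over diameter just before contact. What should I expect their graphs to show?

Inconsistent release height is the obvious fear with beginners, but the clamp deals with that. I'm less sure about using a yardstick that is itself exposed to the treatment, because any change in it gets read as a change in the thing measured. Mutant B cells can look much faster-dividing than normal cells sharing their mouse largely because they've slowed those neighbours down.

My yardstick is the incoming droplet. If it gets bigger at 0.75%, the graph could be flat or slope downward despite larger wet patches, and the class would learn that extra wetting agent is useless.

There is a known route to this: pipetted surfactant droplets can contain bubbles, apparently more often when large and concentrated. I can't predict how many ours will have, so I'll rehearse and look through the clips. For the class, I'll keep the volume equal and have everyone compare settled areas, photographed from overhead after the same delay. Anyone wanting a spreading factor can divide √(4A/π), where A is that area, by 0.726 mm, the diameter calculated from 0.20 µl.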